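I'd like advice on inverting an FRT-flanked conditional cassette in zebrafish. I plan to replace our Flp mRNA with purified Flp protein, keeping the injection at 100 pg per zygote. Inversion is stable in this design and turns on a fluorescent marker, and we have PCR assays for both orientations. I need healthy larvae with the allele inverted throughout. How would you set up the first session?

Plan around nanograms. With TAT-Cre, 100 pg is too little for detectable recombination, 0.5 ng gives mainly mosaics, and about 1 ng fully converts most healthy larvae, while 10 ng leaves only half the embryos healthy. My own reading is that mRNA goes further because it keeps making enzyme.

Flp could need a different amount. Inject 0.5, 1, 2 and 5 ng into the cell in calibrated 2 nL drops, alongside mock-injected siblings. Score health on day 1 and test for the original orientation on day 4. Use the dose giving the most healthy larvae lacking that orientation.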